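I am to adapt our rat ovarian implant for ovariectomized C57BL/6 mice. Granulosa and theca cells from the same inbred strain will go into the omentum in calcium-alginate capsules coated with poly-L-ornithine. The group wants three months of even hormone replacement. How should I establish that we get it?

Rejection is the obvious worry, but donors and hosts are genetically matched. What I can't take for granted is that the packaging stays the same for so long. If a scaffold alters in the body, one secretion might weaken while every general sign of health persists, and I would overstate how long replacement lasts.

In rats, estradiol from such capsules can fall from day 40-60 despite steady progesterone, suppressed gonadotropins and living cells. The gel may be calcifying, though that is unproven. Not every lab sees a decline, and in mice it is only my suspicion.

I'll therefore measure estradiol itself weekly through day 90, alongside progesterone, staggering cohorts if blood volume demands it. I'll include intact mice and add a strontium-gelled group, since limited rat evidence suggests that this prevents both the visible mineral and the fall. Each gel will have its own empty-capsule controls, and early and late explants will get a von Kossa stain. If estradiol alone drops, I'll investigate the gel before luteinization.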